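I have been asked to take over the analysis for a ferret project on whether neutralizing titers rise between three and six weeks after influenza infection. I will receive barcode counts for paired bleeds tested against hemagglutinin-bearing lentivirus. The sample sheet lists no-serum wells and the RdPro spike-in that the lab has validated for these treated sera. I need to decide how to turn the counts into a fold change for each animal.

Could serum be moving my denominator? I would worry about that with VSV-G, since sera from infected ferrets are said to inhibit it, and dividing by a falling standard would hide some neutralization. But this spike-in is RdPro, the envelope reported to escape that effect, and its validation covers these samples. I have nothing to correct.

I will take test counts over RdPro counts, scale to the no-serum ratio, fit the 50% titers, and divide each animal's six-week titer by its three-week titer.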